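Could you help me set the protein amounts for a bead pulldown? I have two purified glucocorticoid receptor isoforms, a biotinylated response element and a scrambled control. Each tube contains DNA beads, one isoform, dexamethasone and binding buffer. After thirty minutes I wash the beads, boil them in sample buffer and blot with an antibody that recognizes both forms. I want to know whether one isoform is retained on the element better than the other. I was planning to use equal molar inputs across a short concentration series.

Equal molar inputs are right for this experiment.

Matched loading becomes risky when DNA-bound receptor serves as bait for coactivators in nuclear extract. There, extra receptor can lower coactivator recovery, so each isoform needs an input chosen by following a known coactivator through the whole assay. Your tubes contain no extract, and you are measuring the receptor itself. There is no recruitment step to overload, so go ahead with your plan.

1. Measure both stock concentrations and check purity on a stained gel. Convert mass to moles using each isoform's molecular weight.
2. Prepare the same twofold molar dilution series for both. Even out the storage buffer so that salt and glycerol match across tubes.
3. Hold the DNA, bead amount, dexamethasone, volume, temperature and incubation time constant. Include scrambled DNA at every concentration, plus beads without DNA to reveal sticking to the support.
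4. Wash all samples for the same time, because bound receptor can dissociate during washing.
5. Run the eluates beside known amounts of each isoform, and keep the bands within the linear range of detection.
6. Convert the signals to moles and calculate specific retention as receptor on the response element minus receptor on scrambled DNA.
7. Plot specific retention against input concentration, and repeat the experiment independently three times.

Compare the isoforms at matching concentrations, paying most attention to the rising part of the curves. Once the sites are full, a weaker binder can look much like a stronger one. If all your points lie on the plateau, add lower concentrations.

Describe the outcome as relative retention under your wash conditions, since washed beads do not directly give an equilibrium binding constant. If you find a difference, confirm it with fresh protein preparations, whose active fractions may differ from those of your present stocks.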